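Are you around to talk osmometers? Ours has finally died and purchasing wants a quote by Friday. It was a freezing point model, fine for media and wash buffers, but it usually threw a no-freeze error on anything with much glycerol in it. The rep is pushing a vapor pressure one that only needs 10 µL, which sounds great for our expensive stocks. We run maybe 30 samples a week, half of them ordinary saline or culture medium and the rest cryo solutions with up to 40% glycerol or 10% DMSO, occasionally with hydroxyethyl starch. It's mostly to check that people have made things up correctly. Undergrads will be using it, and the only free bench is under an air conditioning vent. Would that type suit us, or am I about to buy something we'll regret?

I think you'd regret it, and I'd get a quote for another freezing point model. Vapor pressure osmometers need a very steady temperature, so that vent would cause drift, and their thermocouples are easily contaminated by beginners. They're also unreliable with DMSO, and 40% glycerol is well beyond their usual limit of roughly 3,500 mOsm/kg.

Your old machine probably couldn't get those samples cold enough to freeze. Dilute the strong glycerol solutions tenfold with water and the DMSO ones fivefold, then compare them with a carefully made reference diluted the same way. Set your pass range on that diluted reading, since osmolality doesn't scale exactly. Dilution also spares your expensive stocks.

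Ask for a model taking about 20 µL and reading to at least 2,000 mOsm/kg, with standards and a year's consumables in the quote. Try to make the order conditional on a demo with your own solutions. Vapor pressure would mainly be worth revisiting if you needed to measure viscous samples undiluted and had a draft-free bench.

I'd also add a handheld digital refractometer, which lets undergrads check undiluted cryo solutions against the reference in seconds. It should catch forgotten hydroxyethyl starch too, which contributes so little osmolality that either osmometer could miss it.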